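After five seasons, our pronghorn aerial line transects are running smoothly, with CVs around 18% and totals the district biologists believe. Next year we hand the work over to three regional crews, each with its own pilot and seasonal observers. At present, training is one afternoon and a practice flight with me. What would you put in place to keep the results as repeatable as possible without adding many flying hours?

I would concentrate on making every crew see the animals in the nearest band and hold the right height, since errors there cause bias that your CV won't reveal.

1. Write a short protocol fixing height, speed, season, light and wind limits, search pattern, and how to define a group and assign its band.
2. Expand ground training to a full day, with photo or video tests of counts and band assignment. About 90% correct bands and counts within 10% are reasonable pass marks.
3. Calibrate strut markers for each aircraft and observer, with an eye-position mark, and log radar or laser height with GPS.
4. Turn the practice flight into an annual one-hour checkout, pilot included, past targets at measured distances.
5. Review data nightly at first, looking for height drift, left-right imbalance and too few nearest-band sightings.
6. Keep one analyst and one script, recording observer and aircraft identities. Aim for 60 to 80 groups per crew before fitting separate curves.

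Spend any spare hours having all crews fly the same few lines, because crew and region will otherwise be confounded. This will only expose large differences. Swapping observers between regions is cheaper in airtime, while a camera covering the nearest band is better for measuring misses.

Train a spare observer too, so airsickness never puts a novice in the seat.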